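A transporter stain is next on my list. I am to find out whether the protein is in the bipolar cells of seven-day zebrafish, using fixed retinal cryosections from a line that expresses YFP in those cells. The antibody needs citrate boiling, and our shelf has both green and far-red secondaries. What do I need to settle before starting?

Most people would boil the slides and reach for the green secondary, expecting YFP to vanish as GFP does. But in this tissue YFP can survive boiling, and borohydride as well, so my entire "transporter" pattern could be reporter. Other labs get mixed outcomes, which means I must look for myself. I will photograph unstained sections before and after our exact retrieval, at staining exposure, with a boiled non-transgenic sibling for comparison. Unless the YFP fades to that background, I am taking the far-red tube.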